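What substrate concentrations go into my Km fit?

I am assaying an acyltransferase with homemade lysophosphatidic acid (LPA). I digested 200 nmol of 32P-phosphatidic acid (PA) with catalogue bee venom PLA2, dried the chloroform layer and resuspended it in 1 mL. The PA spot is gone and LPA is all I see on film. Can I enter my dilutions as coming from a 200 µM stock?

Not yet. Bee venom PLA2 can contain apparent phosphatase activity that converts LPA to monoglyceride. The 32P goes into the wash, so your film looks perfect while the stock is weaker than assumed, inflating Km. Count an aliquot's LPA and divide by your PA's decay-corrected specific activity to get the real amount. The evidence gives no typical loss, so check your batch. Run TLC in hexane/diethyl ether/acetic acid (60:40:1) against monoglyceride and fatty acid, staining with primuline. For kinetics, purify the LPA from a preparative plate, restain and recount.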